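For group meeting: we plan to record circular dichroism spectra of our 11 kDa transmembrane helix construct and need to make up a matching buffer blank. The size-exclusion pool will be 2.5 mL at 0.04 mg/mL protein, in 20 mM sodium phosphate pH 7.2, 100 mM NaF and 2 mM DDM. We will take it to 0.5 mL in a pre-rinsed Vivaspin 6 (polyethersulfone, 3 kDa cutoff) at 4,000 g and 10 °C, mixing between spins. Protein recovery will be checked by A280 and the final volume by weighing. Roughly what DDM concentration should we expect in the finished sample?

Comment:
We are reducing the volume fivefold, so the answer lies between 2 mM, if DDM passes freely, and about 10 mM, if it all stays behind. A DDM molecule is only 511 Da, well below the cutoff, but its critical micelle concentration is around 0.17 mM, and our salt will lower that only slightly. More than ninety percent therefore starts in micelles of roughly 70 kDa, which a 3 kDa membrane will retain.

Could the micelles drain away by releasing monomers? They do exchange quickly, but the filtrate can only carry about the monomer concentration. We start with 5 µmol of DDM, and 2 mL of filtrate removes at most about 0.35 µmol. That leaves 4.65 µmol in 0.5 mL, or 9.3 mM, and any partial rejection of monomer nudges it toward 10.

We might also lose some on the device. However, a few square centimeters of polyethersulfone, even allowing for its pores, should bind little compared with the 2.5 mg of detergent we load. Micelles will accumulate at the membrane during spinning, but mixing returns them to the bulk, and DDM remains comfortably soluble at these concentrations at 10 °C. Neither effect should move our estimate much.

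The protein brings some detergent of its own off the column, on top of the buffer's 2 mM. At 0.04 mg/mL it is about 3.6 µM, rising to 18 µM. If each chain carries something like a hundred DDM molecules, that adds up to roughly 2 mM in the final sample. This is our least certain term, but it hardly matters for the blank, because DDM contributes little circular dichroism over the usual far-UV helix range. Phosphate and fluoride pass through and stay at their starting concentrations.

We should expect roughly 10 mM DDM, about 0.5% by weight, and can be quite confident of landing between 9 and 12 mM. We'll concentrate as planned and make the blank with 10 mM DDM in the same phosphate and NaF buffer.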